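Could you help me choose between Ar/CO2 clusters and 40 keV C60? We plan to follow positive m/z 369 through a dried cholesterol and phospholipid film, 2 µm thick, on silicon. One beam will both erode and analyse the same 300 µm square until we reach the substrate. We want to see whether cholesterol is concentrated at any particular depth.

Choosing a projectile for softness can backfire, because sparing molecules is little use if few are ejected and ionised. In a single light pass over dried brain, 40 keV C60 actually gives more m/z 369 than 70 keV Ar/CO2, perhaps by sputtering more.

That advantage belongs to low doses, where nearly every impact meets fresh surface. You are going all the way to the silicon, so each layer you read has been exposed by earlier impacts. Accumulated chemical damage now matters, since it can make signal fade with depth even when composition is constant. Large gas clusters leave little such damage, which is why they are standard for organic depth profiling.

Use Ar/CO2 at your normal profiling settings, and plot m/z 369 against dose until the substrate appears.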